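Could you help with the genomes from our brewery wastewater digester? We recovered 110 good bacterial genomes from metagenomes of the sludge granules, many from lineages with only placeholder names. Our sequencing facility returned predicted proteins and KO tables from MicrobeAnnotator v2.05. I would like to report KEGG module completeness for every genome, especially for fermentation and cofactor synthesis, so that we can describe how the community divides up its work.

The most important change is to deal with KOfam profiles that have no bit score threshold because they were built from very few sequences. The version your facility ran takes any hit to them as an annotation, regardless of score or e-value. Scoring the tables as delivered could therefore credit organisms with pathways they lack, even if you use only KOfam calls.

1. Ask the facility for the profile metadata from the exact KOfam release it used, and note all KOs with no numeric threshold.

2. Take those KOs out of every table, whatever source is listed beside them.

3. Where one matters to you, run its profile against the sequences from which it was made. Use the minimum bit score as the bar for readmitting hits. Do not substitute a simple e-value cutoff, which may pass superfamily members that do other jobs. If rescoring is impossible, report the dependent modules as unassessed.

4. For all remaining profiles, retain hits at or above the threshold.

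5. Obtain unfiltered search results, repeating the search if they were discarded. For each protein still lacking a KO, select hits with e-value ≤ 1e-5 and bit score ≥ 0.5 × threshold. Annotate it only when every selected hit gives the same KO. Anvi'o implements this rule, but set the fraction to 0.5 yourself. Expect roughly a tenth more annotated genes, with wide variation. Strict thresholds tend to shortchange unfamiliar lineages like yours the most.

6. Give each protein its accepted hit with the smallest e-value, and calculate completeness again.

7. Set the original, cleaned and rescued results side by side. If a short module is unexpectedly complete across unrelated lineages, trace it to its hits.

These rescue cutoffs have been checked only computationally, in bacteria, and may not be the best ones. A rescued enzyme might also use a related substrate. Before assigning an organism a role on the strength of one call, align the protein with references and examine its conserved domains and nearby pathway genes.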